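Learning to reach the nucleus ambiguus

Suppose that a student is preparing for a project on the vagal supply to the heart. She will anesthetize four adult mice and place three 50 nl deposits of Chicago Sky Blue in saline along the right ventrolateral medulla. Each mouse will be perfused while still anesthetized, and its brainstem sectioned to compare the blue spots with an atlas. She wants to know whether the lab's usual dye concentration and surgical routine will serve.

They will. The special concern with injections at this site arises when mice receive AAV and live on for weeks, since sudden toxicity can appear two to three weeks after surgery. Such experiments call for diluted virus as a precaution and daily observation until collection. Here the pipette holds only dye, and the animals never wake from anesthesia, so there is neither a vector nor a survival period to plan around. The student should inject the usual concentration, perfuse, and correct her coordinates from the positions of the spots.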